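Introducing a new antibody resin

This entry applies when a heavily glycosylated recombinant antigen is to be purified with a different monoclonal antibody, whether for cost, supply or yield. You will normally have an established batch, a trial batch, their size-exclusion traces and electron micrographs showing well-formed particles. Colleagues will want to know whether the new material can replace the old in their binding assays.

1. Check recovery on both resins. Low recovery suggests selection among glycoforms, whereas nearly complete recovery on both makes large shifts unlikely.
2. Split one harvest across both resins and a less selective reference, then perform identical size exclusion. This isolates the column's effect.
3. Above all, test every major epitope cluster by SPR at matched capture, without normalizing to another epitope. Columns select entire molecules, so binding can change far from their footprints even when micrographs look perfect. With HIV-1 Env, PGT145 selection can reduce CD4-site and V3-glycan binding relative to PGT151 or 2G12. Support for that direction is narrow, so measure it for each antigen.
4. Assess binding level separately from dissociation, because similar off-rates can hide unequal occupancy. Titrate Fabs and calculate stoichiometry as (maximum Fab response / captured antigen response) × (antigen mass / Fab mass).
5. Compare differences with site-specific glycan mass spectrometry, since whole-protein averages obscure local changes.
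6. Adopt the resin that retains the required epitopes, and record it on each tube so that users can match lots.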